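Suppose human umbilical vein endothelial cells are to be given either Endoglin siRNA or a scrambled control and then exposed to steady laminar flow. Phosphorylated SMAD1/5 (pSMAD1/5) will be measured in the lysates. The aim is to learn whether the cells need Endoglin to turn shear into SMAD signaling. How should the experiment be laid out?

Most people would starve the cells in 0.2% serum and shear for 30 minutes, and knockdown does lower pSMAD1/5 there. But consider where the band comes from.

BMP9/10 activates ALK1, which phosphorylates SMAD1/5, and serum supplies ligand. BMP9 in the medium equals its serum concentration, typically 0.5–15 ng/mL, multiplied by the serum fraction. That gives 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, on opposite sides of ALK1's EC50 of about 50 pg/mL.

A protein that helps capture scarce ligand could therefore matter only during starvation. That explanation is unproven, but the 30-minute knockdown deficit does become undetectable in 20% serum. So the design needs full medium.

A lysate also records just one moment. By 24 hours of shear in 20% serum, knockdown markedly raises pSMAD1/5. So the design needs a late harvest.

Before calling Endoglin necessary, shear both groups in 20% fetal calf serum with 50 µg/mL endothelial cell growth supplement, and compare them at 30 minutes and 24 hours, alongside static controls.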